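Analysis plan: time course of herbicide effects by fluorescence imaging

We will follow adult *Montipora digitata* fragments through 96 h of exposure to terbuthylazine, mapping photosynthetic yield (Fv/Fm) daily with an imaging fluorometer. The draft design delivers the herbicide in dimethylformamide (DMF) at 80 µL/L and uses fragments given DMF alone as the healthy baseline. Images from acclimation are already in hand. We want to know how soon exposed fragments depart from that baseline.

The baseline needs changing before exposure begins. At 80 µL/L, DMF can make this coral expel its digestive threads, the mesenterial filaments. The fluorometer reports on the algal symbionts, whose yield can hold steady at over ten times that dose, so daily imaging could certify a stressed animal as healthy.

We will therefore omit the carrier. Excess herbicide will be stirred in seawater, in glass, at test temperature for at least 48 h. After an hour or more of settling, the particle-free central 80% will be pipetted off and diluted. Solutions will be replaced at 48 h, or sooner if losses exceed 20%. Yield will be analysed against concentrations measured in fresh and aged water, with plain seawater as the baseline.

Should DMF prove necessary, it will be held equal across treatments at about 6 µL/L or less. Because that figure rests on one clone and is not proven safe, we will score filament ejection and deep polyp retraction by stereomicroscope. Any excess in solvent controls over seawater controls will mark the time course as potentially confounded.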